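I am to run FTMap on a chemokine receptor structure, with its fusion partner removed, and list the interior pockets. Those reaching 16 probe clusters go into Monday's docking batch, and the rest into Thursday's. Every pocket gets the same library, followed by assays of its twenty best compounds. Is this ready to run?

A fixed score sorting candidates makes me pause, because real but atypical cases can fall below it. In photolabelling, insisting that excess drug block the label can similarly lose true sites for weak, greasy drugs.

The 16-cluster standard comes from soluble proteins, and interior GPCR allosteric pockets can bind potent ligands at 7 to 13. If I were shortlisting, I would use top-three rank, combine adjacent hot spots and add FTSite.

But losing a site requires that a low score keep it from being examined. Here it only means waiting until Thursday for identical treatment. I will run the plan as written and let the assays judge each pocket.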